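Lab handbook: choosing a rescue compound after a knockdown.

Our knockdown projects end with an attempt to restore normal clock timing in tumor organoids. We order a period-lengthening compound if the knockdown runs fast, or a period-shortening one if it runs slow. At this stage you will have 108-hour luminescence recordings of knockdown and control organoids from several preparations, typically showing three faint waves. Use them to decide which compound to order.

1. Remove spikes and the first 12 hours, subtract a centered 24-hour running mean, and apply three-hour smoothing. Keep hours 24 to 96 so that every calculation sees identical data.

2. Obtain five periods per trace, from a damped cosine fit and from average peak, trough, rising mean-crossing and falling mean-crossing intervals. Faint waves can distort as they fade, so a single measure may give a convincing p-value in the wrong direction. You would then buy a compound that worsens the defect.

3. Compare knockdown with control once per measure, using 10,000 label permutations within preparations and Bonferroni correction. Never pool the measures, since that conceals disagreement.

4. Choose the compound when all five differences point the same way, and record their range as the shift to correct. Some may miss significance. An effect confined to one measure is only a lead.

5. Hold the order if significant differences oppose each other, and log the direction as unresolved. No measure is known to deserve the deciding vote, so obtain longer recordings or use a second clock reporter first.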